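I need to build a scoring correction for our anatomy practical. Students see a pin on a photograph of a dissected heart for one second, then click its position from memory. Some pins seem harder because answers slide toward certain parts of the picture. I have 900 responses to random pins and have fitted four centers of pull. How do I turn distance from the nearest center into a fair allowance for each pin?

These errors arise when an uncertain memory is combined with expectations about the picture. Those expectations can have many peaks and ridges near contours and junctions. Four prototypes may merge or miss them, even if repositioned on obvious landmarks, so your correction could penalize students for ordinary drift toward an omitted region.

Get the complete map first, through iterated reproduction. Launch about 500 chains from random pins. Keep your one-second exposure and usual delay, shift the photograph before each response, and give that response to someone new as their pin. Continue for about 20 passes, until successive maps agree. Smooth the final clicks with a Gaussian about 0.04 of the photograph's size. Trust features that appear in both halves of the chains and at several widths. Their number depends on smoothing and viewing time, so remap if the exam timing changes.

Next, choose pins across dense and sparse regions. Density is not itself an error allowance, and precision can vary with position, so collect fresh responses at each chosen pin and score students against that pin's error distribution.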